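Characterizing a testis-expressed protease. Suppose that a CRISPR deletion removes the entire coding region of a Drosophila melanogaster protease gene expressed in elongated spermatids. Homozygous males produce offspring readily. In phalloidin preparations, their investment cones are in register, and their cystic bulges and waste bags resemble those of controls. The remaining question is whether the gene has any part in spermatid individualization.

The gene cannot yet be dismissed. Cysts within one testis can meet different fates, and cone migration can proceed without membrane enclosure. All these reassuring signs are therefore compatible with roughly half the cysts failing outright. The frequency of such mutants is not established, and only ultrastructure will classify this one.

Prepare transverse sections for transmission electron microscopy from several mutants and matched controls, two to four days old. Identify mature cysts by central position and differentiated mitochondrial derivatives, including a dense major derivative. Density develops before individualization, so controls are needed to estimate staging error.

First assess enclosure, expecting 64 separately bounded spermatids and treating multiple axonemes in common cytoplasm as failure. Then assess clearance independently, looking for cytoplasmic fingers on enclosed cells. Report defective fractions for each male, and require both to agree with controls within a predefined margin. Even 30 flawless independent cysts leave a 95% upper bound near 10%.

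Partial failure would mean that the protease contributes without being indispensable. If mitochondrial differentiation or axonemal tubulin polyglycylation is also abnormal, that contribution may be indirect.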